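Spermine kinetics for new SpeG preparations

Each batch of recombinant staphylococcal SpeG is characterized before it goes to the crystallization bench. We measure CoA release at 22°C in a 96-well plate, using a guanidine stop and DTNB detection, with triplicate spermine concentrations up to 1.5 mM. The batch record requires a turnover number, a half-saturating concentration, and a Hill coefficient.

1. Include spermine throughout dilution, using 4 mM for storage and 0.4 mM for the 40× stock. Polyamine-free enzyme can appear roughly a thousandfold less efficient and give sigmoidal curves.
2. Dilute twentyfold into twice each final spermine concentration. Count the 10 µM final carryover, since it is also substrate.
3. Pre-incubate until further waiting leaves rates unchanged, because allosteric binding may prime SpeG.
4. Add an equal volume of 2 mM acetyl-CoA last, so priming precedes measurement.
5. Run matched unprimed controls, because priming may not explain the entire difference.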